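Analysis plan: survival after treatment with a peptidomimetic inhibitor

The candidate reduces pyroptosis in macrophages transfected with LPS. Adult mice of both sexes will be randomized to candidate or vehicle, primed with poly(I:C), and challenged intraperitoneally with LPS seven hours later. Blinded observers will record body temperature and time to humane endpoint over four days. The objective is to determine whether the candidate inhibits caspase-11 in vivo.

Survival will be interpreted only at a qualified challenge dose, since primed mice can still be rescued by TLR4 blockade at moderate doses. A pilot will bracket 25 mg/kg LPS in PBS, a provisional value that may vary by colony and lot. We will adopt the lowest dose at which primed *Tlr4*−/− mice reliably reach endpoint and *Casp11*−/− mice remain advantaged. Caspase-11 knockout survival near one quarter will not justify a reduction. The primary analysis will be a log-rank test of candidate versus vehicle within *Tlr4*−/− mice. Without a qualifying dose, survival will support no target claim.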